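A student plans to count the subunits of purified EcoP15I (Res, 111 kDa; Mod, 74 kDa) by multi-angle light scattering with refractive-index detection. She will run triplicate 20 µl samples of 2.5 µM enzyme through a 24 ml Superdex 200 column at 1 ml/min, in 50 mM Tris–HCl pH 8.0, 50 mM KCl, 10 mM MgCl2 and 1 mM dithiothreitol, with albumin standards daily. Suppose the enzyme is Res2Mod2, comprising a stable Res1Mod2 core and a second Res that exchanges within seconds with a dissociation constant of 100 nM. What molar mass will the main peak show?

The main peak will show roughly 260–290 kDa, much nearer to Res1Mod2 (259 kDa) than to the true Res2Mod2 mass of 370 kDa.

At the loading concentration of 2.5 µM, about 80% of the cores carry their second Res. The question is whether they keep it on the column. The injection contains only 50 pmol of enzyme, which will spread into roughly 0.5–1 ml, giving about 50–100 nM. That is at or below the dissociation constant, where equilibrium occupancy is only about 25–40%.

Because exchange takes seconds and elution takes around ten minutes, the complex has ample time to dissociate. The released 111 kDa Res also lags behind the core, which limits rebinding and drives further loss. It may appear as a trailing shoulder or a weak later peak.

Triplicates and albumin standards will not expose this, so she could reproducibly count one Res too few. She should inject much more enzyme over a range of concentrations and look for a rise towards 370 kDa, or use sedimentation equilibrium at micromolar concentrations.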